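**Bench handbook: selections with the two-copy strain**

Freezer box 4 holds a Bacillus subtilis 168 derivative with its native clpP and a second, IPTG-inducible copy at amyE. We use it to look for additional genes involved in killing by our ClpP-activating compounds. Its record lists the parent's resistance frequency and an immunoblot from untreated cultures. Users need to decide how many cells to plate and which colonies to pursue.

1. Repeat the blot with compound present, including the parent and cultures lacking IPTG. Drug induction can make native ClpP dwarf the amyE contribution.
2. Pilot with cells per plate equal to 50 divided by the parental frequency. The second copy may prevent no resistance, since routine missense assembly faults can tie up normal subunits in inactive rings.
3. Rank colonies by resistance. Expect the highest levels from mutations in whichever copy produces most under treatment.
4. Sequence both loci separately, including promoters, because that expectation has limited support. Pursue only colonies with both intact.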